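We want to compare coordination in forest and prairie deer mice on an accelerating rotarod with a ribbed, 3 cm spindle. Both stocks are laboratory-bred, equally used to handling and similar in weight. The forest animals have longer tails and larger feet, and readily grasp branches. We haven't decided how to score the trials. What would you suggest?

Most people would worry about unequal handling stress, but your stocks are equally accustomed to people. I'd look instead at whether there are two ways to earn a good score, because a group well equipped for one will seem to excel at the other. Scores for antibody coating of gut bacteria can likewise shift with unequal sequencing depth, possibly because of error filtering.

Laboratory mice prolong trials by clinging and turning with the spindle. I suspect that your forest animals may do this more, which would exaggerate their coordination, though only watching them will settle it.

Film both stocks. Mark each animal's first complete passive turn, leave it on, and count turns until it falls or reaches 300 seconds. Stopping at that first turn could discard a real difference. If turns almost never occur, fall time will do. Otherwise, compare walking time and remaining time separately, treating the first as evidence about coordination and the second as evidence about ability or willingness to hang on.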